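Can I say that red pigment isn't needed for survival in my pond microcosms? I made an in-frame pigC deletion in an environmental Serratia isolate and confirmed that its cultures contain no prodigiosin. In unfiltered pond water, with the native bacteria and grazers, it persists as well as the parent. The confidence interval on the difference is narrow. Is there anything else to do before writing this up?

Best answer: PigC catalyzes the last step, joining two precursors into prodigiosin, and that makes your reading sound. Mixed communities cause trouble when a mutant is blocked early, because neighbors may supply the missing intermediate and the remaining enzymes can finish the product. Such a strain can be colorless in pure culture yet make pigment in company. Yours lacks the finishing enzyme, so borrowed precursors would get it nowhere. Go ahead and report the difference with its interval, and conclude that making prodigiosin is dispensable for persistence under these conditions.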